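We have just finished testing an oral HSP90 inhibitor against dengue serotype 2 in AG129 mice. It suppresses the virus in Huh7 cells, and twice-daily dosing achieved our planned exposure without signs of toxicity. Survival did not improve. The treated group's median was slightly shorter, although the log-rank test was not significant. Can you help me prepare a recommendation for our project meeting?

Writing "ineffective and possibly harmful" would overstate both findings. The nonsignificant median difference does not establish harm. More importantly, AG129 mice lack type I and II interferon receptors, and even a chaperone inhibitor might need that signaling to work.

Recommend one experiment before any decision. Treat infected AG129 and wild-type marrow-derived macrophages side by side with vehicle or nontoxic doses, measuring viral RNA and infectious virus. Verify that dengue replicates adequately in the wild-type cells. Express inhibition as log10(vehicle titer / treated titer) for each strain, and test whether treatment interacts with genotype.

Suppression in both strains supports stopping, while suppression in neither points to an effect restricted by cell type. Suppression in wild-type cells alone means that your mice may have given a false negative. In that event, confirm with receptor blockade, check that reversing the drug's action removes the effect, and test primary human cells, since normal mice clear dengue quickly.

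There is little precedent for this explanation, so present the compound as unresolved in vivo and request further testing only.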